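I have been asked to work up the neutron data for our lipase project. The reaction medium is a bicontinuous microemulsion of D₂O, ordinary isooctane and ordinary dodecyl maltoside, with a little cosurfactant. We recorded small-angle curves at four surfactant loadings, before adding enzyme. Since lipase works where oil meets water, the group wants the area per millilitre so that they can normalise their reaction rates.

Maltoside headgroups are bulky and hydrogenous, so they may add high-q scattering. Even a handsome fit to I = Kq⁻⁴exp(−q²t²) could then understate roughness t and overstate area, depressing our normalised rates.

I will fix the background independently and see whether q⁴exp(q²t²)I levels off. Next I will calculate (d/2)(S/V)/[φ(1−φ)], with d the Teubner–Strey peak period and φ the oil fraction of oil plus water. Values well above 6–7 suggest inflated area. With a plateau, I will label S/V and t apparent. Without one, I will withhold both and supply d.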